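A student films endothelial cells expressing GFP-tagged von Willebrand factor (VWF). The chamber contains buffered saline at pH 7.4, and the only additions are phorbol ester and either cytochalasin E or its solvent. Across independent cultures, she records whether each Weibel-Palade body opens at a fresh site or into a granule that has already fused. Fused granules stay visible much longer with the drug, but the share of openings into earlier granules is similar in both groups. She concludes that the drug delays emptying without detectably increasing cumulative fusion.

The VWF is detected through its own fluorescent tag, so nothing in the chamber binds it as it emerges.

Question 1. When would a simple drug-versus-solvent comparison mislead?

It misleads when anti-VWF antibody is present during stimulation. Antibody and actin disruption together greatly increase cumulative fusion, probably because retained cargo holds up clathrin-mediated retrieval. Strongly acidic medium, which stops VWF unfurling, can obstruct release too.

Question 2. Does she need further groups to separate out such an effect?

She does not, because her saline is near neutral and contains no antibody. She should divide cumulative events by all fusion events in each culture and report the difference between groups with its confidence interval. As usual with live imaging, the fractions will tend to be lower than electron microscopy estimates, since emptied granules become invisible.

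Question 3. Do the long-lived granules contradict her conclusion?

They do not. With actin disruption alone, fused granules can remain open for minutes while adjacent sites stay separate. Her reading stands for these cells and this stimulus.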